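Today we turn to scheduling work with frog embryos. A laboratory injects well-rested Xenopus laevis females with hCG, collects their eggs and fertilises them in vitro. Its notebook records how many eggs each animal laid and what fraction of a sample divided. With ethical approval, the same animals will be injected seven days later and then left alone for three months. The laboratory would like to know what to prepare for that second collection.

You might reason that oocytes take weeks to grow, so there will be fewer eggs, each as good as before. Turn that expectation around. Oocytes of all stages are present in the ovary, and the second clutch is typically as large as the first. What may suffer is its ability to be fertilised.

Write N for the first egg count and p for the fraction cleaving in a sample of about 200. Predict N eggs again, but a cleaving fraction of 0.65p. For E embryos, inseminate E / (0.65p) eggs. To equal your first harvest, that means half as many eggs and dishes again. If you had no eggs left over, you need more females.

Individual frogs are erratic, so use several, keep their clutches apart, and check cleavage while you can still fertilise more.

Trust the prediction about number more than the one about quality, where evidence is thin and the loss may be smaller. Measure your own second-to-first cleavage ratio across several cycles, including rested females given the same sperm that day.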